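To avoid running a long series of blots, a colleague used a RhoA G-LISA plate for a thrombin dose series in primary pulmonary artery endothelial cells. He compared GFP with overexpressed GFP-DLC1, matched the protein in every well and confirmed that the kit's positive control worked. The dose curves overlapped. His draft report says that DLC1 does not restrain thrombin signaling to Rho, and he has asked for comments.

The plate supports a narrower statement, which is that total RhoA-GTP was not detectably reduced. DLC1 can shut down the response at the endothelial basal membrane while bulk activation continues. Pull-downs can miss this, and G-LISA also starts from whole-cell lysate, so extra doses are unlikely to help. That extension to G-LISA is an inference, which he can test by imaging sister cultures.

He should plate cells on fibronectin-coated glass with dT-2xrGBD, a reporter recruited to endogenous Rho-GTP, and add a catalytically dead DLC1 group. Total internal reflection fluorescence microscopy, with locked focus and a fixed angle, will isolate the basal pool. Frames should be 10 seconds apart and cover 3 minutes before thrombin and 12 after. After subtracting background, he should express each cell's mean intensity relative to its own baseline and compare the 2-minute values over at least three experiments. An inert membrane marker will expose changes caused by contraction.

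If recruitment disappears only with wild-type DLC1, his report should describe local inhibition with preserved bulk activation.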